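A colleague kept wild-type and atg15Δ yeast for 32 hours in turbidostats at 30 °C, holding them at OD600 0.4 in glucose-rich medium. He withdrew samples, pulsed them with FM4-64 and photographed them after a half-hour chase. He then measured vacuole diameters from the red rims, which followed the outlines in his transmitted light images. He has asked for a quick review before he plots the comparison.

A hasty review would reject these measurements on seeing "32 hours" beside "atg15Δ". In a batch flask, that age can mean early stationary phase, when dye delivery takes about 3 hours in wild type and often longer in this mutant. His turbidostats, however, kept the cells growing exponentially through continual dilution. The ordinary half-hour chase applies, and the agreement with transmitted light confirms that he measured vacuoles. He should plot the diameters as planned and compare the strains across independent cultures, with no need to restain.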